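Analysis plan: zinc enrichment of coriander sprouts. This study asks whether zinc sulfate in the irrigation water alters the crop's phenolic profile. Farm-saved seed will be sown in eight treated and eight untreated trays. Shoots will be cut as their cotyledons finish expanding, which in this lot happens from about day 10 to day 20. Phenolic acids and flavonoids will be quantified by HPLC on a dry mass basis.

Cuts from days 10–14 and from day 15 onward will remain separate samples for every tray. Shoots that look identical but mature a week apart can differ chemically by more than the treatment effect and can respond differently, so blending them could hide or mimic a zinc response. Each compound's model will contain zinc, cohort, their interaction and a random tray effect. We will report zinc effects within cohorts, alongside each cohort's share of dry mass. Support from other species is limited, so the cohort terms will check whether this matters in coriander.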